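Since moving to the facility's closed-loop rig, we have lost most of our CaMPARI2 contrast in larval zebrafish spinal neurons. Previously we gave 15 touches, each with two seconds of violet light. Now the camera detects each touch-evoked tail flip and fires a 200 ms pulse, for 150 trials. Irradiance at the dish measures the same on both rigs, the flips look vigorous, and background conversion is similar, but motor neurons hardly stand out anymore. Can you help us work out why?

My best bet is that the 200 ms pulse comes too early. Both protocols total 30 seconds of light, which fits the unchanged background, but contrast depends on when that light arrives. A flip takes tens of milliseconds, while CaMPARI2 can convert best with pulses starting about 500 to 750 ms after the stimulus, probably because the sensor is slow to reach its convertible state. Your old pulse covered that window even with imperfect timing. The lag may not hold in every preparation, so check it in your motor neurons.

I'd consider these causes in order:

1. The pulse is mistimed. A fast trigger could end it before the sensor peaks, while camera buffering and software delays would have to be long to make it late. Film the tail and violet flash together at high speed to measure latency and jitter. Then image the green dimming in motor neurons of an embedded fish after a touch. Use that dip as a guide, but choose the final delay by red-to-green contrast.
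2. Responses shrink over 150 trials. Vigorous flips make this less likely, but habituated fish can still move well while recruiting fewer motor neurons. Compare bend speed and swim duration in the first and last 15 trials. If they decline, use fewer touches, 30 to 60 seconds apart or more.
3. Some triggers are false. Probe movement, ripples or spontaneous swims could spend light on little activity. Review the triggering frames, and accept triggers only just after a touch.

The quickest test is to run five groups of about ten siblings on the new rig. Give one 15 two-second pulses, one your current protocol, and one the same total light without touches. Give the other two 150 short pulses starting either 500 or 750 ms after the touch, including the rig's latency. If a delay helps, you were firing early. If only the long pulses work, look at erratic triggering or habituation, which the videos should distinguish, and try onsets of 250 and 1,000 ms. If even the long pulses fail, bypass the camera and trigger from the touch.

Unless you need brief pulses, I'd simply keep the closed-loop detection and return to 15 trials of two seconds.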